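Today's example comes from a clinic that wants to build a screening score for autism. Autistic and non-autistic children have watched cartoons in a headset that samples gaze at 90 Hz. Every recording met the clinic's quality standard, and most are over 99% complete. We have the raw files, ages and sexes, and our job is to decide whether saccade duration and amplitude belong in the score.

Most of you would first pick whichever measures separate the groups. But a saccade lasts about five samples here, so tiny gaps can clip it, and your score could end up detecting poor tracking. Calculate each child's percentage of invalid samples and check that the groups overlap. Then fit `measure ~ group + age + sex`, with and without continuous `percent_invalid`, and report both group estimates with confidence intervals. Do this even if autism causes the gaps, because a clipped saccade is still mismeasured. A difference that fails adjustment may be real, but you cannot yet separate it from tracking quality.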